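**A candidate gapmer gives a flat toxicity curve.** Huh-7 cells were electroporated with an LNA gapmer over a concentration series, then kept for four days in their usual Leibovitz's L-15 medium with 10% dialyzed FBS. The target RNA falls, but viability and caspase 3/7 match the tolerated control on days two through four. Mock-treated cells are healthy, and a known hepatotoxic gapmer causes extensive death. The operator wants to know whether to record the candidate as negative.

**Assessment.** A flat curve can mislead when hepatoma cells have glucose available, because glycolysis supplies ATP despite mitochondrial injury. Such cultures need retesting with galactose in place of glucose. L-15, however, is already formulated with galactose and no glucose, and dialyzed serum contributes almost none. That escape route is absent here, and the dying positive control confirms that the cells are responsive. No medium change is needed.

**Action.** Process the run normally. Remove background from each reading and divide by the corrected signal from mock-electroporated cells collected on the same day. Place the cutoffs using the toxic and tolerated controls, and verify that the candidate stays on the tolerated side at every concentration. If it does, record it as negative, noting the medium, delivery method, concentration range and exposure time.

**Scope.** Move the candidate to the next scheduled safety test. A human hepatoma line can miss immune effects and off-target RNAs found only in mice, so the result does not guarantee tolerability in animals.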